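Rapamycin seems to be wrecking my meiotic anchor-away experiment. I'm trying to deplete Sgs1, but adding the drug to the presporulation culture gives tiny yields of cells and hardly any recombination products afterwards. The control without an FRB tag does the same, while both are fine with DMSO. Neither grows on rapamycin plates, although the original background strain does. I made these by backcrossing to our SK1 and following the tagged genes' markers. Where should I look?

Look at TOR1 first. You probably lost the tor1-1 resistance allele during backcrossing, since it is an unmarked point mutation that would not follow your tags. Rapamycin would then inhibit TOR and stall presporulation growth, leaving few cells fit for meiosis. The sensitive untagged control shows that this does not require Sgs1 depletion.

I would check these in the haploid parents of both diploids:

- Sequence TOR1 around codon 1972, alongside the original resistant strain. A wild-type serine there confirms that the allele was lost.
- Check fpr1Δ by PCR, as it could also have segregated away. Native Fpr1 mediates rapamycin toxicity and competes with the anchor for the drug, so restoring tor1-1 alone could give healthy cells with poor depletion.
- Confirm RPL13A-2×FKBP12 and, where appropriate, SGS1-FRB while you have the DNA out.

The quickest rescue may be in your freezer. Spot saved segregants on YPD with 1 µg/ml rapamycin, using the original strain and ordinary SK1 as controls, then genotype those that grow. Otherwise, cross again or request an established SK1 anchor-away strain, which saves repeated backcrossing. You can also introduce tor1-1 by transformation, but sequence the resistant colonies because spontaneous resistance occurs. Make the final diploids homozygous for all the components, and rebuild the untagged control to match.

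Change the timing as well. Depleting Sgs1 during presporulation growth lets mitotic damage carry into meiosis, so add 1 µg/ml rapamycin at transfer to sporulation medium, or later to target a particular stage. Later addition alone is no cure for your current strains, because TOR inhibition also alters meiotic entry.

Before a full time course, check that the untagged control sporulates equally well with drug and DMSO, and that the tagged strain has normal spore viability without drug. MMS sensitivity only in the presence of rapamycin is a handy test of Sgs1 depletion. If anchoring proves weak, pCLB2-SGS1 is the usual fallback, at the cost of timing control.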